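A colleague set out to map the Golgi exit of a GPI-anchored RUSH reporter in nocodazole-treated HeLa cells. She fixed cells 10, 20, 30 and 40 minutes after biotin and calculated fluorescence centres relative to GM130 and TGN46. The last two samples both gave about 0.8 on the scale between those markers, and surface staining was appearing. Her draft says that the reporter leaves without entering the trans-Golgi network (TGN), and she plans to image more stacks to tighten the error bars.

Review: The draft's conclusion does not follow, and smaller error bars will not rescue it. A stack holding 20% of its reporter at GM130 and 80% at TGN46 also scores 0.8. Such a split is plausible while the ER is still supplying cargo.

Her effort should go first into later samples, at 60 minutes and beyond if necessary, when ER signal has gone but Golgi signal persists. Adding a galactosyltransferase stain will show whether the reporter passes the trans-Golgi.

She should also examine the plateau by immunogold electron microscopy, reporting gold percentages for every cisterna and the TGN in more than 15 oriented stacks. That can reveal two pools that fluorescence merges.

A soluble reporter carrying a furin site would then test the route of secreted molecules. Finding only the cleaved form in medium, with mainly precursor in lysate, would support TGN transit for that reporter.

Other groups' findings are not uniform, so she needs these checks on her own material. For now, the draft should read "cis-to-trans progression, with TGN passage likely but untested".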